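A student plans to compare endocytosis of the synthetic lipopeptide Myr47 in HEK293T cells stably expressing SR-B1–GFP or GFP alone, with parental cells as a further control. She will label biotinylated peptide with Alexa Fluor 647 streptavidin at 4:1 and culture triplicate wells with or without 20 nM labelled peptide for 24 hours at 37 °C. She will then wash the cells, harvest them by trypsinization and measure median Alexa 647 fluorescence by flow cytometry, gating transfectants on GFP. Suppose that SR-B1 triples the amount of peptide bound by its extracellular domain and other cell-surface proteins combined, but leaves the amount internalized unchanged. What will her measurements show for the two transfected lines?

Flow cytometry detects both surface and internal fluorescence, so the extra binding could mimic uptake if it survived harvesting. Here, however, the extra peptide is held by exposed proteins. Washing and trypsinization should remove most of it, while internalized label is protected and has had 24 hours to accumulate. Any peptide inserted directly into membrane lipid should contribute similarly in both lines. The remaining signal will therefore mainly reflect internalization, which SR-B1 leaves unchanged.

Both transfected lines should fluoresce above their no-peptide controls, with approximately equal background-subtracted Alexa 647 medians in SR-B1–GFP and GFP-only cells.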